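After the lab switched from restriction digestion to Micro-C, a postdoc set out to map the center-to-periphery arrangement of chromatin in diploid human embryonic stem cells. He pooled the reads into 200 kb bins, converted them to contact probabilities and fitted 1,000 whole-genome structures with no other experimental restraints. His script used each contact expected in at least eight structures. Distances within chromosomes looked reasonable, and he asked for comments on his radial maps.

The eight-structure rule needs changing. It amounts to a probability cutoff of 8/1,000 = 0.008, which is too strict for pairs on different chromosomes. Micro-C fragments chromatin differently from Hi-C, but its interchromosomal signal is likewise spread thinly over an enormous number of bin pairs. Taken together, those weak pairs hold the territories in their proper places. A model lacking them can fold each chromosome believably while putting it at the wrong radius.

He should admit interchromosomal pairs expected in as few as two structures, corresponding to about 0.002. They should enter gradually, in order of decreasing probability, with assignment and optimization alternated until every step settles. Replicate builds will show whether radial profiles and compartment separation are still changing between the closing steps by more than random variation.

This number is borrowed from idealized Hi-C simulations, so he should test the maps against unfitted imaging or TSA-seq. If his preparation recovered few contacts between chromosomes, he should also add lamin DamID and FISH restraints where available, keeping the validation measurements separate.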